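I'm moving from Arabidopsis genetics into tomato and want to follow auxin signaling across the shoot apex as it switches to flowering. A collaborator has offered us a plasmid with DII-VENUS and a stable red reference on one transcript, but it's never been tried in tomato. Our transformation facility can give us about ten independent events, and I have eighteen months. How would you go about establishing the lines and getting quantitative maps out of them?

I'd put seven events into the ratiometric sensor, expecting about two useful lines, and three into a matched nondegradable control. First sequence the plasmid and check that both proteins are nuclear and the promoter works in tomato meristems, since 35S can be patchy. Spend a month testing auxin responsiveness in tomato protoplasts, alongside a nondegradable mDII version.

Use your facility's routine cultivar and allow four to six months for transformants, then three to four for seed. Keep diploid, normal plants with an even red signal in the apex, and favor single-locus segregation. Start imaging T1 plants around month ten, without waiting for homozygotes. Confirm that 1 to 10 µM IAA lowers VENUS/red within an hour or two, leaving the control unchanged.

Meanwhile, practice dissection and staging on wild type. The transition often comes two to three weeks after germination, so stage by leaf number and meristem shape. Aim for ten apices each at vegetative, transition and floral stages, confirmed in a second line.

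Collect sequential stacks at 1 µm steps with fixed settings, avoiding chlorophyll emission. Segment on red, calculate background-subtracted L1 ratios, and align to the youngest primordium. Low ratios indicate high auxin perception where the control is flat, so map it at each stage too. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP dips at the center even without a degron, though your construct in tomato may not.

Request existing tomato DR5 seed now, as both a readout of transcriptional output and a fallback. If you can get extra events, spend them on a degron-free control, in case mDII is silenced.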